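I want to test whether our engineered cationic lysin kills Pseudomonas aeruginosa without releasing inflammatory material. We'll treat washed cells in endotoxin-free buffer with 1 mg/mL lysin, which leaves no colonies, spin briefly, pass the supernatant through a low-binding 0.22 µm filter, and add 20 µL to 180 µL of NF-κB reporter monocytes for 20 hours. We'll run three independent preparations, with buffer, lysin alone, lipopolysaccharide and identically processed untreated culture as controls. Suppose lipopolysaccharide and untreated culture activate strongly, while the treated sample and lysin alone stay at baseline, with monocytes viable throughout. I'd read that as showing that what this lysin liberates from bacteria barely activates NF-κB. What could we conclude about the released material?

Your monocytes report on material that survives the spin, passes the filter and remains available to their receptors. The lipopolysaccharide (LPS) response shows that they can respond, their viability rules out silence through cell death, and lysin alone shows that the preparation is not itself stimulatory. The untreated culture shows that shed bacterial agonists get through your processing when lysin is absent.

That last control raises a question, though. Untreated cells release enough to activate strongly, yet killing them abolishes the signal. The lysin might stop shedding and leave largely intact corpses, but it could also be hiding what is released.

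A cationic protein that crosses the Pseudomonas outer membrane is likely to bind negatively charged LPS. At 1 mg/mL, it could aggregate LPS and membrane fragments so that they pellet or stay on the filter. A low-binding membrane reduces adsorption but still retains large aggregates. Your tenfold dilution also leaves up to 100 µg/mL of lysin with the monocytes, potentially a large excess over soluble LPS, which could mask it or dampen the cells' response. Lysin alone cannot reveal any of this, because an inhibitor with nothing to inhibit also reads as baseline.

Little release, removal during processing and neutralisation would therefore all give your result. The difference matters, since debris would not be filtered away in an infection, and masked LPS could become active as the lysin is diluted or degraded. You could conclude that the treated filtrate, with its residual lysin, does not detectably activate NF-κB, but not that the liberated material is barely inflammatory.

I would make two additions before claiming that. First, add lysin at 1 mg/mL to active, cell-free supernatant from untreated bacteria, and compare it with lysin-free supernatant at a non-saturating dose, both before and after spinning and filtering. Loss before processing would indicate masking or suppression, while further loss afterwards would indicate removal. Second, assay the treated suspension unspun and unfiltered, to see whether you have been discarding inflammatory material.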